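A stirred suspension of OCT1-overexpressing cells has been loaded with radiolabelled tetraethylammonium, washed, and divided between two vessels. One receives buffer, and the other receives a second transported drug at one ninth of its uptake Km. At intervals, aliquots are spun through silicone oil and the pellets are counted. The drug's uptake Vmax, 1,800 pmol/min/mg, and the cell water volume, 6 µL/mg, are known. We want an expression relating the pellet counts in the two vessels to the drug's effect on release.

Each pellet contains the probe that has not yet left. With equal loading and first-order loss, N(t) = N₀exp(−kt), so the treated-to-buffer ratio R obeys

ln R = (k_buffer − k_treated) × t.

External occupancy is S/(Km + S) = 0.1, which tempts us to set k_treated slightly above k_buffer. However, export begins at the inner face, where the drug concentration can approach

C = Vmax × 0.1 × t/(cell water volume).

That is up to 30 µM after one minute. Uptake constants do not tell us what this does to export, and neither would an absence of uptake inhibition. We must therefore allow k_treated to be much smaller than k_buffer. Indeed, a second OCT1 substrate can roughly double retention within two minutes, although evidence across pairs is thin and the internal site is unproven.

Because treated cells cannot exceed N₀, R = 2 requires controls to have already lost at least half their probe. Sample accordingly at 0, 0.5, 2, 5 and 10 minutes, alongside empty-vector cells, and plot ln R against time. A positive slope indicates inhibition and a negative slope indicates stimulation. A jump followed by a plateau requires another model, so report R at each time.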